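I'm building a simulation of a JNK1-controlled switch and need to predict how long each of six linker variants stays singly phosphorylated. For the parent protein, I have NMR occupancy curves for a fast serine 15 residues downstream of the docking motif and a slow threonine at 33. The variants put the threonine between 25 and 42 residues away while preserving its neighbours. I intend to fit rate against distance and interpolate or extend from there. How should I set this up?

That fit would invent differences in lifetime by crediting distance with a gap probably caused by sequence. Serine generally outpaces threonine, flanks also count, and spacing contributes little across approximately 13 to 43 downstream residues.

Instead, fit each parent curve to p(t) = 1 − exp(−kt), and carry those constants into all six variants. Expect similar lifetimes. Obtain new constants whenever acceptors or flanks change, or a site moves upstream, where reaction is strongly suppressed.

Not every laboratory sees this pattern, so measure your shortest and longest variants before trusting the simulation.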